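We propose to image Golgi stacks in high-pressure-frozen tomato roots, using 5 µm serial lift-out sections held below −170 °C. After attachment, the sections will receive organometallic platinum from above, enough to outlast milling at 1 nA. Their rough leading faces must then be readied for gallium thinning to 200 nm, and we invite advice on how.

Devitrification is the usual concern in such a long session, but your stage is well below the temperature at which vitreous ice crystallises.

The natural choice is to polish and then coat, which means smoothing one surface with a beam that arrives through another. On bare-topped sections, this can leave thickness streaks even at low current, probably because the top's relief becomes grooves that the coating follows. Labs differ on this, so it needs checking wherever tops are bare. Yours, however, get their platinum after slicing, so the beam will meet a protected surface.

Go ahead in the ordinary way. Polish each face through the existing cap with a cleaning cross-section at 30 kV and 1 nA. Take the usual look at the finish, coat the faces for about 60 seconds at the milling angle, and thin.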